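A flash of green in a running mouse's brain is easily taken for neural activity. Through cleared skull, however, it can occur without any calcium sensor response, possibly because narrowing vessels leave less blood to absorb light. Mice carrying calcium-insensitive fluorescent protein expose the general difficulty: tissue can imitate its reporter.

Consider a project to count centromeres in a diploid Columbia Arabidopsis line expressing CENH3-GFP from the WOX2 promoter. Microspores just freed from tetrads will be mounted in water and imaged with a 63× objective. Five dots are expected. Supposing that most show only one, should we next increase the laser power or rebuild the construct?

Both proposals assume that the visible signal comes from the label, although unlabelled material might look the same. Here the dot corresponds to the flash, and a nontransgenic plant to the control mouse. Meiocytes, tetrads and young microspores can contain one green autofluorescent dot, while WOX2 labelling has yet to start. More power would brighten the impostor, and a sound construct might be discarded.

Try older buds first. Whereas blood remains in the brain, this dot goes at the mid-uninucleate stage. Not every laboratory finds the same, so compare reporter and nontransgenic bud series under identical settings. Then select enlarged, vacuolate, late uninucleate spores, in which the reporter has appeared and the nucleus is still decondensed. Stop before mitosis produces doublets. Whole-nucleus stacks should show five dots in most spores and four in a minority.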